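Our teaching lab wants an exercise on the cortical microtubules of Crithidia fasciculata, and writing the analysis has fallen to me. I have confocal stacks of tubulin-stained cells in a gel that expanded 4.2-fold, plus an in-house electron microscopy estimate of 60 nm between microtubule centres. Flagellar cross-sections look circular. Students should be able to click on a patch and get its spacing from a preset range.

Multiplication gives 252 nm, but that only tells me where to start looking. A Trypanosoma brucei corset can appear sixfold expanded in a 4.7-fold gel despite round axonemes. I cannot borrow that factor either, since the size and direction of any mismatch need measuring for each species and structure.

Before fixing the preset, I will inspect Fourier spectra from about ten flat patches across roughly 200–500 nm, perpendicular to the microtubules. The right band will rebuild the stripes when inverse-transformed alone. Its mean period and variation between patches will define the students' range.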